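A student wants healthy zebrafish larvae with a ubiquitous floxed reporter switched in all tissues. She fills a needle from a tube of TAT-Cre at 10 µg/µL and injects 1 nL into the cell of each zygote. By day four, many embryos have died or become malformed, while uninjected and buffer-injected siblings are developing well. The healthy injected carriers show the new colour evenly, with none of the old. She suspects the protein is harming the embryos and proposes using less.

The telling detail is that 1 nL at 10 µg/µL contains 10 ng of protein, ten times the usual target.

Question 1. Is she right to blame the protein?

Answer. Yes. Fear of toxicity misleads people when it pushes them down to mRNA-like amounts of 50–100 pg, which give no visible switching, or to 0.5 ng, which gives mainly mosaics. The sign of that problem is healthy larvae that keep their original colour. Her dose is far above that range and her survivors are completely converted, so shortage of enzyme is excluded. At 10 ng, only about half the embryos can be expected to stay healthy. The sound buffer-injected siblings also argue against needle damage or bad eggs. The ordinary reading holds, and she should reduce the dose.

Question 2. How should she set up the repeat?

Answer. She should aim for 1 ng. Dividing 1 ng by 1 nL gives 1 µg/µL, so she mixes one part stock with nine parts ultrapure water, on ice, on the morning of use. She again injects into the cell at the one-cell stage and keeps both control groups. The carriers required equal the larvae wanted ÷ (healthy fraction × fully converted fraction). That product should be near two thirds, so two carriers per desired larva is enough. For 30 larvae she injects 60 carriers, or 120 eggs if half carry the reporter.

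Question 3. How will she know that the change worked?

Answer. At four days, the proportion of healthy larvae should resemble that in the controls, and most healthy carriers should have even new colour without any original colour. A few mosaics are expected and can be sorted out. If mosaics predominate, she should move to 2 ng, and if excess damage persists, she should reduce further. The point where harm begins between 1 and 10 ng is unknown, and preparations may vary, so she can compare 0.5, 1, 2 and 5 ng and adopt the dose giving the most healthy, fully switched larvae.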